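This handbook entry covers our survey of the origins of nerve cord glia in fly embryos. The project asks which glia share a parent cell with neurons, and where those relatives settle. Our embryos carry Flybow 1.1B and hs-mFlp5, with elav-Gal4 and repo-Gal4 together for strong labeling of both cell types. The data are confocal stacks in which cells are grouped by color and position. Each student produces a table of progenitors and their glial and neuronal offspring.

A table built quickly from one early heat shock could omit glial sources such as NB6-4 and deny real relationships between glia and first-born neurons. The likely reason is that progenitors recombine after delamination, often once their first daughter has already been born.

1. Collect eggs for an hour at 25°C, so that ages are similar, and set up two groups. Shock each only once, so that every clone has a known induction time.
2. Treat one group at stages 5–8 (about 2.5–3.5 hours old). Use it for early progenitors, whose older offspring a later pulse would miss.
3. Treat the other at stage 11 (about 6–7 hours old). This step matters most, because it recovers lineages that early treatment rarely marks.
4. Immerse the sealed agar plates at 37°C, initially for 28 minutes. Adjust the exposure until clones are distinct, since overlap suggests false kinship.
5. Suppress additional switching at 14.5°C, allowing 16–18 hours for the first group and 20 for the second. Boost fluorescence at 25°C for 5.5 hours and 2 hours, respectively.
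6. Record live stacks at stages 16–17. The default GFP provides cortex and neuropil landmarks.
7. Assign clones by cluster site and remaining axons, then list what is absent relative to dye-labeled references. An NB1-1 clone without aCC and pCC is expected. When full membership matters, use DiI on single neuroectodermal cells, which marks them before the first neuroblast division.
8. Log every lineage by group. If one remains uncommon, bring the pulse closer to its delamination before scaling up, because more embryos will share the same bias.

The evidence for this timing is indirect, and the two windows do not guarantee full coverage. Use your log to check that the pattern holds for glia, and compare both groups afresh whenever you change the reporter or recombinase.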